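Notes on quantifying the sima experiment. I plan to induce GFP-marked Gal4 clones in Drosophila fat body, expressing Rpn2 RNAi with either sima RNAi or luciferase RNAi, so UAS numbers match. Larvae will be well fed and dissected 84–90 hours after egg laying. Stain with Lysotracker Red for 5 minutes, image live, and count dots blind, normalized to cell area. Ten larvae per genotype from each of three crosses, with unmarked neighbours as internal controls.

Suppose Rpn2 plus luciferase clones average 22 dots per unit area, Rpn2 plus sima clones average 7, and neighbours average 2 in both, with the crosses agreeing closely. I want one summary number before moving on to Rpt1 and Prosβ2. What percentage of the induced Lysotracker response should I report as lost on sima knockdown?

Lysotracker accumulates in acidic compartments. Fed fat body at this age has few bright dots, so the increase in Rpn2 clones reflects an expanded acidic compartment, typically autolysosomes. Unmarked neighbours share each clone's nutrition and staining, making their count the baseline. The induced response is therefore the clone count minus the neighbour count. The luciferase hairpin matches the UAS load, so competition for Gal4 should not weaken Rpn2 knockdown more in one genotype.

Could the sima hairpin lower the count by silencing something else? It would need enough sequence match to substantially deplete an unintended transcript, and that gene would also have to be needed for this response. That is possible for any single hairpin, but nothing here points to it, and Sima is a plausible regulator because hypoxic signalling promotes autophagy. Neighbours cannot test this, since they don't express the hairpin, and an independent sima reagent would be the usual support for a later mechanistic claim. It doesn't alter the calculation of how much response is lost with this knockdown.

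With luciferase RNAi, the induced response is 22 − 2 = 20 dots per unit area. With sima RNAi, it is 7 − 2 = 5. The fraction lost is (20 − 5)/20, or 75%. Using the raw counts would give 68%, which wrongly treats the baseline dots as part of the induced response.

I'll report that sima RNAi removed 75% of the Lysotracker response induced by Rpn2 knockdown. I'll average within each larva, calculate the percentage for each cross and show the spread of those three values. The same baseline-subtracted calculation carries over to Rpt1 and Prosβ2, each against its own luciferase control.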